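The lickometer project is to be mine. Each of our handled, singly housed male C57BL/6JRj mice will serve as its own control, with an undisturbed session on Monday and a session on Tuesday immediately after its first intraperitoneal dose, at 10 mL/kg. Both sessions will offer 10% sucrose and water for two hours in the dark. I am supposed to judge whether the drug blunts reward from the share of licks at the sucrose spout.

Tuesday would differ by an injection as well as a drug. An unfamiliar injection, even saline, makes these mice drink more water, probably from stress, so sucrose's share could shrink without any loss of sucrose licks. Using each mouse as its own control won't fix that.

I'll record stable uninjected sessions, then inject vehicle before daily sessions until water drinking on those days is back to baseline. The last vehicle sessions will replace Monday's reference. On drug day I'll keep a vehicle group and analyze each spout separately before calculating shares.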